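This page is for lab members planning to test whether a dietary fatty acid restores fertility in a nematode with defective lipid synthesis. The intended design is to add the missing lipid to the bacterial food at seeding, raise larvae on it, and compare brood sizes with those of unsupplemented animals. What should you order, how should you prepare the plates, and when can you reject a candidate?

1. **Order the methyl ester for a new rescue.** The form can decide the outcome. In daf-7;fat-3 C. elegans at 20°C, methyl arachidonate mixed into the food at 50 µM lowers dauer formation, while an equal dose of free acid does not. That advantage may carry over to your lipid and to fertility, and allowing for it costs little.

2. **Make a 100 mM stock in ethanol.** Use the molecular weight of the ester, so that the molar dose is right. For methyl arachidonate, this means 31.9 mg/mL.

3. **Calculate the dose over the agar volume.** A starting dose of 50 µM takes 5 µL of stock for a 10 mL plate. Record this convention, because calculating over the bacterial suspension would supply far less.

4. **Mix the stock into the bacteria and seed immediately.** Give control lawns the same volume of ethanol, so that a solvent effect cannot be mistaken for rescue.

5. **Keep the rest of the medium constant.** Other ingredients can shift a phenotype. Tenfold cholesterol, for example, partly relieves daf-7;fat-3 arrest without any added fatty acid.

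6. **Count broods from age-matched animals, with equal replication.** Include a treatment known to restore fertility if one exists. It shows that the defect can be corrected, although it cannot show that your candidate entered the animals.

7. **Follow up negative results.** If a free acid or sodium salt fails, try the ester, since that failure does not exclude the lipid. If the ester fails, test a range of doses and measure the lipid or its products in washed animals.

8. **Compare forms before changing the route.** Keep any acid or salt that already rescues. Before moving to lipid cast in agar, run vehicle, your current form and the ester together, with both lipids at 50 µM, equal replication and a positive control. Keep a candidate under consideration until you have checked the ester, its dose and its uptake.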